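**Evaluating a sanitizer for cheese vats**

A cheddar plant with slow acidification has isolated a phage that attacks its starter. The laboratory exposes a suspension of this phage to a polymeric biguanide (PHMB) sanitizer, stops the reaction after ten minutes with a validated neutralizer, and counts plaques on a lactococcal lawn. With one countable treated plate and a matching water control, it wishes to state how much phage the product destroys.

These plates cannot establish destruction. PHMB can clump infectious phages, and a clump of 100 makes one plaque, mimicking two logs of kill. Neutralizer validation misses this because its phage never meets active sanitizer.

Sample at 0, 2, 10, 20 and 30 minutes, and titer consecutive tenfold dilutions separately. Counts should fall tenfold per step, and titers should never rebound beyond the water control's scatter. If either check repeatedly fails, report inactivation as not quantifiable, with aggregation suspected. Otherwise, report log₁₀(control ÷ treated) as a reduction in plaque-forming units, since stable clumps could pass both checks.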